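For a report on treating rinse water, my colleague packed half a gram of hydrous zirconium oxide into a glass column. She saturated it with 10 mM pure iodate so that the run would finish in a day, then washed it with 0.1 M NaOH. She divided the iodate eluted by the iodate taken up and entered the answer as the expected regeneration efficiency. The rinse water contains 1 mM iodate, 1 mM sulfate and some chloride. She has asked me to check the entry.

Saturating with a strong pure solution is a common time-saver, but it creates a residue that this rinse water would probably not leave. More dilute iodate accompanied by sulfate loads less heavily and usually strips almost completely. Her entry is thus likely to be pessimistic. Restating the residue per gram would make matters worse, since it can rival everything the column binds in service. Sulfate may block irreversible binding, although that mechanism remains unconfirmed.

I recommend a rerun on new oxide with the rinse water at its normal pH. Chloride alone will not reproduce the competition. She should continue until the effluent stabilizes at the feed concentration and total the bound iodate as Σ(feed − effluent concentration) × fraction volume, retaining negative values. A brief rinse and exhaustive elution with 0.1 M NaOH then give recovery as eluted divided by bound, with any deficit verified by iodine analysis of the oxide.

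Between several such cycles, she should rinse and pass 0.1 M HCl until its pH emerges unchanged. The report should show first-cycle recovery separately, as it can be lower.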